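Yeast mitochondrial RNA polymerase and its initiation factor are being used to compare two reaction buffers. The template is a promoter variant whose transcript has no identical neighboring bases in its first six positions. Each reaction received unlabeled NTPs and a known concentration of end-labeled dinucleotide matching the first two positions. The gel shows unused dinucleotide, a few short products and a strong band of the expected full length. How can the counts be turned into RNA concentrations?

Each primer carries one label, extended or not. If each unit of concentration gives k counts, total primer P gives lane counts T = kP, and run-off concentration C gives band counts R = kC. Hence C = P × R ÷ T, counting primed RNA only.

Misaligned priming can depress C. The human light-strand promoter's three identical opening bases let dinucleotides slip or dead-end, which calls for the 5′-phosphorylated +1 to +3 trimer. This template has no such run, so retain the dinucleotide and apply the equation to both buffers.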